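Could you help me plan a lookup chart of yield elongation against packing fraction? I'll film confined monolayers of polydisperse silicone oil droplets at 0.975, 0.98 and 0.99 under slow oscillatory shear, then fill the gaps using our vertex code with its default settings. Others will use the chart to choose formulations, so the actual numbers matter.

Calibrate the neighbor-swap cutoff first, because the classical setting gives the right trend with the wrong numbers. Find the elongation at which shape change takes up half the shear, then fit α in ℓ = α√((1−φ)/ρ) to it. Here ℓ separates junction centers, φ is packing fraction and ρ is droplets per area. Expect about 4 rather than 2, which suggests early swapping without proving it. Simulations start failing at ℓ√ρ = 0.3, and α = 4 exceeds that at all your packings. Wherever your fit crosses that limit, build the chart from measurements.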